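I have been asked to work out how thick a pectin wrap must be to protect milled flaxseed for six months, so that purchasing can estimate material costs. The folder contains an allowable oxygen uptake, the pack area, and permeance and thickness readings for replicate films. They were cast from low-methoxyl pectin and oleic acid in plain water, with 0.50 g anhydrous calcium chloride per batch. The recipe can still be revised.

My thickness estimate will scale with permeability, so I need to settle the formulation first. Using these readings directly could make us buy more pectin than necessary.

The chloride bothers me. Without buffer, it can take the pH down to pectin's pKa, about 3.5, where only half the carboxyls carry a charge. Propionate gives nearer 4.8 and tends to tighten the oxygen barrier, probably because calcium finds more sites to bridge.

I will hold calcium constant: 0.50 g × 1.68 = 0.84 g anhydrous calcium propionate. I will add it slowly as a solution at 75 °C, stir for 30 minutes, cool, and check for pH 4.4–5.0. Those films and new chloride controls will dry at 40 °C for 18 hours.

Not every lab sees a benefit, so I cannot just apply a correction factor. I will measure replicates at storage humidity and multiply permeance by thickness. The better permeability then goes into this calculation:

Required thickness = permeability × area × oxygen partial pressure difference × time / allowable oxygen uptake.

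Moisture protection will need separate costing.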